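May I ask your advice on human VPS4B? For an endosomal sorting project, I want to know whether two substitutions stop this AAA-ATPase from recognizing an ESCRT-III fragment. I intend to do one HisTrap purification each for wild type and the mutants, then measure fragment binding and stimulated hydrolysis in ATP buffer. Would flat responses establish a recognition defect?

They would establish it only for that preparation. Variants of the related yeast enzyme Drg1 can ignore substrate when purified without nucleotide, yet bind and respond when purified with ADP, although both assays supply ATP. For VPS4B the question is open, so check all three proteins. Run each purification twice, omitting nucleotide once and including 1 mM ADP throughout the other, and compare mutants with their matching wild type. Drg1-like behavior would appear as a defect that comes and goes with preparation. Call that condition-dependent, and publish both results with their buffers stated.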